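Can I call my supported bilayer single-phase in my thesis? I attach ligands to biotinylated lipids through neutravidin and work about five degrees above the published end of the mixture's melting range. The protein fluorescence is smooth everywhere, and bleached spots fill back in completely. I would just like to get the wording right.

Not yet. That close to melting, attaching neutravidin can apparently produce gel islands below optical resolution. Anchors move around them, so complete recovery only shows that the fluid is connected.

Run atomic force microscopy at your working temperature on the bare bilayer, then again after an hour with protein, looking for new domains in 3 µm fields. Also compare diffusion against a matched, protein-coated, fully fluid bilayer, because modest but reproducible slowing suggests obstacles. The evidence comes from one lipid pair, so test your own before writing "single-phase".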